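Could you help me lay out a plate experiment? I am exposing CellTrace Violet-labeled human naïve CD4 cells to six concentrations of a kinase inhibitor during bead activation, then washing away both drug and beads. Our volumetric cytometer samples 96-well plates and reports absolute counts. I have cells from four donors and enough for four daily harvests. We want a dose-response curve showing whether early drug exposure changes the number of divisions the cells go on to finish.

Put 31.6 U/mL recombinant human IL-2 into the complete medium used after washout, together with 5 µg/mL anti-IL-2 clone MQ1-17H12 and 1 µg/mL basiliximab to block CD25.

You need the antibodies because wells will differ in density and IL-2 secretion, which could distort your curve. With antibodies alone, however, too few cells survive to show where division levels off. The supplement keeps them alive. It exceeds the neutralizing capacity about threefold, but under this double blockade it has essentially no effect on how long they divide.

Here is the order of work.

1. Activate for 42 hours with inhibitor or vehicle, using anti-CD3/CD28 beads at 1:1 and IL-2 at 100 U/mL.
2. Take out the beads, give two washes, and count each group for its baseline.
3. Split each group among the mixture above, the two antibodies without IL-2, and unsupplemented medium. Make one plate per harvest.
4. Read a plate on each of the next four days, recording live cells N_i in every generation i.
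5. Convert to cohorts with C_i = N_i/2^i. Follow survival as ΣC_i over baseline, and calculate average divisions as Σ(i × C_i)/ΣC_i.
6. Plot the highest average reached in the antibody-plus-IL-2 wells against inhibitor concentration.

Pilot this with vehicle and your top dose first. The recipe rests on a single laboratory's work, and your drug may effectively weaken stimulation, which calls for revalidation. You want larger late cohorts with IL-2, the same division average as antibodies alone on days when both are countable, and a similar fall in the division regulator Myc by intracellular staining. Extra division means you should use less IL-2. Keep the basiliximab in either case.

If survival differs between treatments only in unsupplemented medium, measure secreted IL-2 and surface CD25 before claiming that the drug alters an intrinsic survival program.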